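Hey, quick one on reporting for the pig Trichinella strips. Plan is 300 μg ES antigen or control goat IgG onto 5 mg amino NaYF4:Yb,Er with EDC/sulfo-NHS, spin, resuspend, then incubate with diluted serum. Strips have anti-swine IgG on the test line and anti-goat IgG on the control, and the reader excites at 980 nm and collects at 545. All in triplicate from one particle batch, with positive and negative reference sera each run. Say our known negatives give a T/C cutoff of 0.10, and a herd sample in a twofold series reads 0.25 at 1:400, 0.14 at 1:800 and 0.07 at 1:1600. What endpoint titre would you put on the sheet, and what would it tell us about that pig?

An endpoint titre relies on a stable label and a signal that falls with dilution, so I'll check both. Coupling protein can quench or shift an organic dye, but this emission comes from shielded erbium transitions inside a crystal. The wavelength barely moves, and any modest surface quenching is shared by the samples and cutoff negatives from the same batch. Moving the endpoint would take a sample-specific error of roughly 30 to 40%, which coupling won't supply.

Unlike a washed ELISA, this strip also lets all the pig's IgG compete for the test line. That can suppress the signal, especially in concentrated serum. Here, though, the readings roughly halve at each step, so I see no hook near the endpoint, although the titre remains specific to this assay.

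With valid control lines and reference sera, I'd write 1:800, the highest dilution above the 0.10 cutoff, noting that 1:1600 was negative. The pig is seropositive against Trichinella ES antigen, consistent with infection at least a few weeks earlier. The titre doesn't establish larval burden, when infection occurred or whether the meat is infective. I'd confirm by ELISA or immunoblot, and use muscle digestion to demonstrate larvae.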